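A protein's functions often share parts, so disabling one can disable another.

Acidic substitutions meant to spoil a secreted protein's export signal can also prevent sugar attachment next door in cell-free reactions, possibly because the attaching enzyme recognises its site less well. Any export failure then has two candidate explanations.

Similarly, a mutation used to separate the gene regulator YAP from its partner TEAD also loosens its association with another partner, SRF. In mammary cells, responses that need SRF disappear, and TEAD wrongly appears essential.

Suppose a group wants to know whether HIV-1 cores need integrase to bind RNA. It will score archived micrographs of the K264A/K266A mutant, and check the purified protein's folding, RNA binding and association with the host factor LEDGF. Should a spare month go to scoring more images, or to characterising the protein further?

Here too, one altered patch is trusted to remove one activity, which will receive all the blame. Integrase's equivalent of SRF, or of the missing sugar, is the host protein INI1/SMARCB1. More images could strengthen the phenotype while leaving RNA's importance overstated.

Choose the protein work. INI1 needs the same C-terminal residues as RNA, and K264A/K266A weakens both interactions similarly, at least in the isolated domain. Folding tests miss this, and LEDGF binds elsewhere. Measure binding to INI1 residues 183–304 beside viral TAR RNA, at about 100 mM NaCl, then confirm with full-length integrase. If both are lost, attribute abnormal cores only to the shared surface.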